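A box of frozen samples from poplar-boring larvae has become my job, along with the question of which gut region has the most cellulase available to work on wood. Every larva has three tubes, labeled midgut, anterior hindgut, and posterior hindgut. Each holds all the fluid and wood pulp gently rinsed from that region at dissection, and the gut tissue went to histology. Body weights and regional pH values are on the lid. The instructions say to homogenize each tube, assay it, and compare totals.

I'll homogenize everything in each tube, pulp included, just as instructed. My hesitation with regional gut comparisons comes when the wall is ground up with the food, because tissue enzymes that probably never contact wood can then inflate the midgut. These walls went to histology. What I have is the material that surrounded the wood, so a straightforward comparison answers the question.

After disruption I'll spin the tubes cold and keep the supernatants. I'll also extract the pellets with mild detergent, as cellulase sticks to pulp, and run both extracts at the pH listed for their region with matching blanks.

For the arithmetic, I need sugar released per minute, scaled from the assayed volume to the full extract and divided by the larva's weight. I'll add the two extracts for each tube, then set the midgut against the sum of the two hindgut tubes, larva by larva. My table will show all three compartments too. I'll describe the outcome as digestive capacity, since I don't know how long wood stays in each region.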